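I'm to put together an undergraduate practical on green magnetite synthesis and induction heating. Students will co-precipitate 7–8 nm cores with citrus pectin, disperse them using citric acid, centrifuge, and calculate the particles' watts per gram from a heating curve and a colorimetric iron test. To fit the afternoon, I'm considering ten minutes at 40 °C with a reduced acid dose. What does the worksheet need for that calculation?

The denominator needs the most thought. With 1.2–1.6 g of citric acid per gram, 30 minutes at 60–70 °C near pH 5, and centrifugation, such particles often give fluids whose iron is only about half magnetic. Pectin doesn't prevent this. Students using total iron would then get half the particles' real performance. It isn't established whether my gentler recipe does the same, so I'll check before term.

I'll measure a known volume of finished fluid in a magnetometer at 250 K, going to 5.5 T. After subtracting water's contribution, I'll extrapolate the linear high-field stretch to zero field for m₀. Then c = m₀/(σ × aliquot volume), with an assumed core magnetization of 50 A·m²/kg printed on the sheet.

If 0.7c matches the colorimetric iron, the simple calculation stays. If it falls short even at the lowest believable σ, students will use power/(c × heated volume), with c measured for their own fluid. Any group without magnetometer data will write "at least" before its iron-based answer.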